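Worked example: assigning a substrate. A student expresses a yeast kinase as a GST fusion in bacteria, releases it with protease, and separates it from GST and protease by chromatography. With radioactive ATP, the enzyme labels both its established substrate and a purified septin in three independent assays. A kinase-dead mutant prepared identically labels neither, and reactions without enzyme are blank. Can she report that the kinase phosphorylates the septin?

The natural first move is to accept the labelling on the strength of the controls, and here that is correct. Those controls fall short when GST remains attached, because a fusion preparation can modify proteins that the free kinase does not, while treating its established substrate normally. One then removes the tag and compares both substrates. This student, however, removed GST before running any assay, so her signal already comes from untagged enzyme. She can report direct phosphorylation of the septin in vitro. Whether it occurs in living yeast is a separate question.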